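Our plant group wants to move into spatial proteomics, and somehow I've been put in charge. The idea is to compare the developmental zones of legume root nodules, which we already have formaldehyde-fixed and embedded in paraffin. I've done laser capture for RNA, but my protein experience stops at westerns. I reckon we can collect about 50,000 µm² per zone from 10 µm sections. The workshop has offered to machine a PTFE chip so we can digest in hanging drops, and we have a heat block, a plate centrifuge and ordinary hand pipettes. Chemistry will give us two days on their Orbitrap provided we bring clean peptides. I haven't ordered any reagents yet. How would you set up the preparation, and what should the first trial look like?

I would use a one-pot digest in capped low-binding PCR tubes first, and test the chip against it. Fixed tissue needs prolonged heating, which dries out a hanging drop unless it is enclosed, so have the chip made to fit over a 96-well plate. Your area should hold tens of nanograms of protein, enough for hundreds to a few thousand identifications, depending on the zone and instrument. Confirm that Chemistry runs nanoflow LC, as you need that sensitivity.

Order PEN membrane slides, triethylammonium bicarbonate (TEAB), dodecyl maltoside (DDM), TCEP, chloroacetamide, MS-grade trypsin/Lys-C, C18 tips, and LC-MS-grade water, acetonitrile, TFA and formic acid.

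- Dewax in xylene, rehydrate through ethanol and dry. Cut into caps holding 10 µL of 100 mM TEAB, pH 8.5, with 0.1% DDM. Check that the pieces arrived, then spin down.
- Add TCEP to 5 mM and chloroacetamide to 20 mM. Heat at 95 °C for 60 minutes to reverse crosslinks, ideally in a borrowed PCR machine with a heated lid.
- Cool, add 20 ng of enzyme in 2 µL and digest overnight at 37 °C.
- Acidify to 0.5% TFA, desalt on C18 and elute with 30 to 40% acetonitrile, which leaves much of the DDM behind. Have Chemistry dry and redissolve the peptides in 0.1% formic acid.

On the chip, use 13 µL of plain 25 mM TEAB. DDM limits losses in tubes, but can destabilise hanging drops and lower identifications. Invert over a prechilled plate, heat at 90 °C for 40 minutes, then digest inverted and desalt as above. Search these without fixed cysteine alkylation.

For the first trial, use only the protein-rich fixation zone. Prepare three tube digests, three chip digests, and a membrane-only blank for each format. The DDM penalty may not hold in every lab or in nodules, so check with three more chip digests containing 0.02%. Add one sample with ten times the area. If only that works, suspect losses or sensitivity. If it fails while Chemistry's 10 ng HeLa standard looks good, suspect extraction or digestion. Brown extracts suggest phenolics, for which I would switch to SDS extraction with SP3 bead cleanup.

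Book the two days a few weeks apart, saving the second for zones from at least four plants. Search against both legume and rhizobial proteins, and expect abundant leghaemoglobin and nitrogenase in the fixation zone.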